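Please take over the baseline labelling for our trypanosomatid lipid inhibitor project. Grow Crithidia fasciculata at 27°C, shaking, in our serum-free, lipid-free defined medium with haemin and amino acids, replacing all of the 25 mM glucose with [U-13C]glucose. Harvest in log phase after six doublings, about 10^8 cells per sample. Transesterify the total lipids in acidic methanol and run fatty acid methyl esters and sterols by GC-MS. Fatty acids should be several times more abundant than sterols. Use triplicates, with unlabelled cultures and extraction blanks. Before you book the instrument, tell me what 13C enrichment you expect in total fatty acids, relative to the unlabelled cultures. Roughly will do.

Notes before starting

The estimate depends on how much fatty acid is newly made and where its acetyl units come from. Six doublings leave one sixty-fourth of the original biomass, under 2%. With no serum or lipid in the medium, there is essentially nothing to scavenge, and haemin supplies no acyl chains. Nearly everything harvested must have been synthesised during labelling.

Crithidia is a trypanosomatid, though, so I should not assume glucose feeds every lipid equally. Its relatives can route leucine into sterols with the carbon skeleton largely intact, which could leave the sterol peaks surprisingly light. That matters little here. The question concerns fatty acids, which the GC separates from sterols, and that shortcut does not feed chain elongation directly.

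Amino acids could still contribute unlabelled acetyl-CoA. Threonine is a major source in insect-stage Trypanosoma brucei, and leucine breakdown can supply some too. I cannot assume the same split in Crithidia, and this is my main uncertainty. Against it, 25 mM glucose is 150 mM carbon, offered to an organism that consumes sugar avidly, and a shaken log-phase culture should still have some left. I expect glucose to dominate, with amino acids providing appreciable dilution. Building chains with elongases makes no difference to that balance, since they still use malonyl-CoA.

Derivatisation adds one unlabelled carbon from methanol, lowering a C18 ester's enrichment by only about a twentieth, which is easily corrected. Stray palmitate and stearate should be minor beside the lipid from a hundred million cells, and the extraction blanks will show them.

My forecast is roughly 70 to 80 atom percent 13C in total fatty acids, against 1.1% in unlabelled cultures, so around seventy times natural abundance. I would not be startled by anything from 50 to 90%. The C18 esters should show broad clusters shifted upwards by about twelve to sixteen mass units. I am very confident of strong labelling and moderately confident of the figure. I will book the instrument and run it as written.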